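When does an experiment really begin? Human stem cells given an identical recipe for becoming vessel progenitors can convert more completely if previously grown in E8 medium than in mTeSR1. The reason is unknown, and more growth factor doesn't make up the difference.

In yeast, the ADH2 promoter works strongly in cells grown on ethanol, but weakly in those that turn to it after exhausting glucose in minimal medium, possibly because protein synthesis is limited. Both outcomes are partly settled beforehand.

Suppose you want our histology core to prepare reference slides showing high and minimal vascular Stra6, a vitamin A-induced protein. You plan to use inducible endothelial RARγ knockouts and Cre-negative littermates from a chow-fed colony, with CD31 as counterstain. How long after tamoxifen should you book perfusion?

Your experiment begins with the rearing diet, just as those begin with the earlier medium. Chow induces Stra6 while the receptor is still present, and considerable staining survives seven weeks after deletion, probably as protein already made. Your low reference would be too bright, and would suggest that Stra6 hardly needs RARγ. A later booking is an unreliable cure.

We advise keeping Stra6 low until the receptor is gone, then inducing it. Start dams on vitamin A-free food at embryonic day 14 and keep the pups on it until five weeks of age, watching their growth. Give both genotypes 2 mg tamoxifen intraperitoneally on three consecutive days at four weeks. At five weeks, supply 14,000 IU/kg vitamin A, which restores your high reference while knockout vessels stay nearly blank. Book perfusion at six weeks of age, two weeks after tamoxifen.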